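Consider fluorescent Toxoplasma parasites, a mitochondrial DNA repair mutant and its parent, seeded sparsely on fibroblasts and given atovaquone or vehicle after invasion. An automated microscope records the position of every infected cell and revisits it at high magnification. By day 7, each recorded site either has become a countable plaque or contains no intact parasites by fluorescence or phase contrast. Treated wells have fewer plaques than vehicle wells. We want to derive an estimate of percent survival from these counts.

With N parasites and plating efficiency e, the expected vehicle count is V = Ne. If a fraction s survives treatment, and a fraction f of survivors has formed visible plaques, the treated count is T = Nesf. Therefore, T/V = sf.

Repair mutants growing slowly under atovaquone can leave f near zero at day 7, requiring incubation to about day 12. Those survivors would remain visible as vacuoles without clearing. Here no such sites remain, so f is effectively one. Use the day-7 counts, and calculate each strain's percent survival as 100 × T/V.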